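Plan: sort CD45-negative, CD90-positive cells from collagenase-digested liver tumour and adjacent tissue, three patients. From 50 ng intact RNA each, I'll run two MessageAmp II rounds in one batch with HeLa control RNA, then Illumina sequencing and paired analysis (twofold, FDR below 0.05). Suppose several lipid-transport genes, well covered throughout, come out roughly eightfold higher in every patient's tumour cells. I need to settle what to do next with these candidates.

If these candidates later failed, I would look first at amplification, since good HeLa yields cannot show that each transcript was copied faithfully. Two rounds do shorten products and favour some sequences. However, you are comparing each gene with itself, from equal amounts of intact RNA in one batch, so that bias largely cancels. Random dropout mainly affects scarce templates, which is unlikely for well-covered genes from 50 ng. An artefact would need to favour the tumour sample about fourfold in all three patients just to make a true twofold change look eightfold. That is implausible here.

The other step HeLa cannot see is the sort. CD90 also marks fibroblasts and some endothelial cells, and hepatocyte material is rich in apolipoprotein transcripts. Carryover alone would need to be roughly eightfold greater in every tumour preparation, and should bring albumin and other abundant liver transcripts up with it. Nothing you describe points to that, and your existing reads will let you check. Stromal and endothelial markers will likewise show whether the mixture of sorted cells differs, which would affect your explanation of the increase.

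I would treat these genes as credibly higher in the tumour's CD45-negative, CD90-positive fraction and take them forward. After that quick marker check, run RT-qPCR on unamplified RNA, ideally including further patients, where I expect the direction to hold even if the magnitude shifts. Then co-stain sections for CD90 and the best candidates to identify the expressing cells before starting functional work.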